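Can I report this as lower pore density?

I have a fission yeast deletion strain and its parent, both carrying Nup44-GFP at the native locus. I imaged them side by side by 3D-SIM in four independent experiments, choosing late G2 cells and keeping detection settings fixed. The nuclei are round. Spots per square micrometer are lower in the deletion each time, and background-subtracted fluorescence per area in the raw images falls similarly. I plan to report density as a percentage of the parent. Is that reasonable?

**Best answer:** Divide each deletion nucleus's density by the parent mean from the same experiment and multiply by 100, just as you intend. Average within each experiment, then show the four values with their mean and spread.

Comparisons like this go wrong when the groups carry different tagged nucleoporins. Markers can yield different counts despite similar brightness or membership of one subcomplex, so a switch calls for a new wild-type baseline. Both of your strains carry Nup44-GFP, which means that a change of marker cannot explain the gap. The parent already supplies the right baseline, and you have no extra strain to build or conversion factor to find.

Your other details support the straightforward reading. Imaging side by side handles variation between experiments, choosing late G2 handles the rise in pore number during interphase, and round nuclei suit a convex hull estimate of area. Clustering alone would tend to reduce spots while preserving fluorescence per area, whereas yours fall together.

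Go ahead and report reduced pore density, naming the marker in the legend.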